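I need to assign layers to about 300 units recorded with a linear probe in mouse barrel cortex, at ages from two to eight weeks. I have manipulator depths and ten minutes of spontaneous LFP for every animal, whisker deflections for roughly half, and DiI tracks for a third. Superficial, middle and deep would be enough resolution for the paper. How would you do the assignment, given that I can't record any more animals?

I'd use the spontaneous LFP to assign layers in every animal, calibrated against the whisker responses and DiI. That gives you one method across the dataset.

1. Locate the pia on each probe from the drop in LFP and spiking at the top channels, using manipulator depth as a starting estimate. Correct for insertion angle.
2. Where you have deflections, compute the current source density, interpolating bad channels first. The earliest sink, usually 5 to 10 ms after deflection in adults and later in pups, marks layer 4. Ignore the deeper early sink near the layer 5/6 border.
3. Check those positions against DiI tracks, allowing for shrinkage.
4. Find spontaneous landmarks in every animal, namely the slow wave reversal and, if your bandwidth permits, the peak in power above 500 Hz, usually in layer 5. Measure their offsets from layer 4 in the calibrated animals, separately by age band. Keep the youngest bands narrow, since the reversal can move upward as middle layer currents mature. In anaesthetised rat hindlimb cortex it lies in layers 4 to 5 at two weeks and 2/3 in adults. Mice may differ, so check yours before pooling ages.
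5. Apply each band's offsets to its animals, placing each unit at its largest waveform channel. Call layer 4 middle, and everything above or below it superficial or deep.

Estimate your error by leaving out each calibrated animal in turn. Then repeat the main analysis without units within that distance of a boundary, probably 50 to 100 µm. Where landmarks are unclear, likeliest at two weeks, use depth as a fraction of age-matched cortical thickness and flag those animals.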